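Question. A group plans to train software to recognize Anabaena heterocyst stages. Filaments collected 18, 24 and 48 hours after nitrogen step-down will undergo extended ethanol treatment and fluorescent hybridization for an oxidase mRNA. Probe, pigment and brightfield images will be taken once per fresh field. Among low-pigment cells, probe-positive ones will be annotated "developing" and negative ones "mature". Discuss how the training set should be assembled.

Model answer. Cumulative photobleaching might seem a threat, but each field is imaged only once.

The weakness lies in classifying objects by an externally applied label when their coverings differ. A negative can then mean either that the target is missing or that it is sheltered. Curli fibres illustrate this: one acid treatment releases their subunits from cultured bacteria, yet positive gut samples can lack the subunit band, possibly because debris protects the fibres.

Here the shelter is probably the heterocyst envelope. One might still defend the rule by arguing that mature cells are permanently sealed, but they are not. Signal is reliable until about 20 hours, absent at 24 and present in mature heterocysts at 48, probably as the envelope ages and leaks. The rule would call these old cells young, and the software would report a spurious wave of new proheterocysts.

The group should annotate with the probe channel hidden. Reduced pigment identifies proheterocysts, and reduced pigment together with a thick brightfield envelope identifies mature cells. They should collect the 48-hour material even if the 24-hour heterocysts are all dark, and train on the pigment and brightfield images from all three times. Hybridization should be tabulated separately, as the fraction labeled per stage and time, with thick-walled late positives kept in the mature class.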